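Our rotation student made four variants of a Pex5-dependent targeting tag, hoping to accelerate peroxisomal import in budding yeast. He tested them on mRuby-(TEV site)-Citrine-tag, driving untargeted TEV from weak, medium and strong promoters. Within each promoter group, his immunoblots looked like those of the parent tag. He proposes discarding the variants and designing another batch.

He should keep them until he has imaged them. TEV likely travels into peroxisomes on the reporter and continues cutting, so a variant with ten times more import before cleavage could still blot like its parent.

Only mRuby severed before import gets left in the cytosol. He should pick one promoter giving quantifiable red fluorescence inside and outside the Citrine spots, subtract background, and calculate the inside-to-outside ratio of mean red intensity. Provided peroxisome volumes are comparable, a variant that exceeds the parent's ratio imports faster, whatever its bands suggest.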